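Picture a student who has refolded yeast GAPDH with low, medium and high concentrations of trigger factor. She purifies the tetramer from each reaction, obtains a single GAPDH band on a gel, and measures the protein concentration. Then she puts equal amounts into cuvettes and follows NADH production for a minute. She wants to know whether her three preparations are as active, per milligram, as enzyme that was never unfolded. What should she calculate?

She should calculate initial rates. You would distrust those if trigger factor came along into the cuvette, catching nearly folded subunits and holding up their assembly. Then you would wait out the lag and fit the steepest straight section. But look at what she pipetted. It was purified tetramer, with the chaperone gone and assembly complete. So she takes each opening slope, subtracts the blank, converts it to micromoles of NADH per minute, and divides by the milligrams added. She can compare that directly with the untreated enzyme.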